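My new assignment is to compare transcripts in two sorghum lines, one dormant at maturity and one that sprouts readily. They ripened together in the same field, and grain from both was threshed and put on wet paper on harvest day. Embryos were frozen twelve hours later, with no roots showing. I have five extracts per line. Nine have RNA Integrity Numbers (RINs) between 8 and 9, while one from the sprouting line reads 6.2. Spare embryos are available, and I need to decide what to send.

Is there any reason to expect poorer RNA from my nondormant line? There would be if it had lost dormancy through months of warm, dry storage. That can pull a whole group down about two RIN units, even after imbibition, and I would then negotiate a lower cutoff. But both lines were wetted on harvest day, and their dormancy difference is inherited. The other four sprouting replicates are also fine. I will treat 6.2 as an ordinary poor preparation, extract again from the spare embryos and keep the threshold at 7.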